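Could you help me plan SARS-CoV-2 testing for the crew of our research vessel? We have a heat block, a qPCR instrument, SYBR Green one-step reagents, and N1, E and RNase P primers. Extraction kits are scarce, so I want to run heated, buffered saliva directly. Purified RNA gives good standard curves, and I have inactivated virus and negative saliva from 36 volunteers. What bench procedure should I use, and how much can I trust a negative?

Build the procedure around letting the saliva settle. It is natural to remix such an uneven fluid before sampling, but that brings up particulates that seem to inhibit amplification. A clear positive can slip past the cutoff, and your purified RNA curves cannot reveal this.

1. Give the capped specimens 30 minutes at 95 °C and let them cool.
2. Combine each with its own volume of 2× TBE-Tween, and complete all mixing at this stage.
3. **Rack them upright at room temperature and leave them alone for a minimum of five minutes.** Work on shore or in calm conditions. Only substitute a brief spin if you have validated it.
4. **Take 5 µL from high in the liquid for each 15 µL of master mix.** Do not agitate the tube between wells. If you stir up the bottom, repeat the wait.

The evidence for this is narrow, and other laboratories have had mixed results, so test it before sailing. Spike your 36 salivas individually, before heating, to roughly a million genome copies per mL. Run replicates of each both freshly mixed and settled. Set the cutoff from your own curve and detection limit, and count the detections under each treatment. Subtract expected Ct from observed Ct to get the delay. With full efficiency, the apparent loss is 2 to that power, so seven cycles represents over a hundredfold. Assess N1 and E separately, because primers that work on clean RNA can fail in saliva.

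As for negatives, allow for missing something like one spiked sample in ten even after settling, and possibly more real infections. Neither clear-looking saliva nor normal RNase P shows that viral RNA could have been detected. Spiking a second aliquot addresses that more directly. Save your extraction kits for failed spikes and for crew who seem infected despite a negative, or swab them. Do not count on diluting or reheating to recover the signal.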